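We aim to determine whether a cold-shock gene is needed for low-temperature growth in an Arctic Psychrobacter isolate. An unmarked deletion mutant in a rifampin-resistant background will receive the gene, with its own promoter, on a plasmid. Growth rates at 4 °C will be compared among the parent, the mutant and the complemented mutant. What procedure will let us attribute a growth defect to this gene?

A rescue experiment is interpretable only if the mutant carries the plasmid, and broad host range does not guarantee that. pBBR1MCS-2 supports complementation in Antarctic strain D2 but fails to establish in some other Psychrobacter, although the evidence for failure is only anecdotal. Because findings differ among labs, we will check our own mutant first.

1. We will obtain empty pBBR1MCS-2 and, if readily available, pPS-BR, which adds a 1.8-kb replication region from the native plasmid pP32BP2. This shuttle is usable but has no proven superiority, so we will test the plain vector before considering building it.

2. We will run parallel triparental matings on LB at 22 °C, allowing one day for recipient growth, two for mating and three for selection on 20 µg/ml kanamycin with 50 µg/ml rifampin.

3. We will accept a vector only if mixtures lacking donor or recipient yield nothing and the plasmid can be recovered from verified Psychrobacter colonies.

4. We will keep pBBR1MCS-2 if it qualifies and use pPS-BR if it alone does. If neither qualifies, we will confirm transfer to a permissive host and examine selection and restriction before trying another replicon.

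5. We will clone the gene, introduce it into the mutant and confirm by restriction digest that it remains intact. The parent and control mutant will receive the same backbone without an insert.

6. We will grow all three with kanamycin. The related shuttle pPS-NR can disappear from half or more of cells over some 30 unselected generations, and pPS-BR is not known to do better. Replica plating after unselected growth will show retention in our isolate.

7. We will estimate growth rates from the slope of the natural log of optical density against time during exponential growth, using independent cultures.

Failure to obtain plasmid-bearing cells will not count as failed rescue. We will attribute the defect to the gene if the verified construct restores growth toward the parental rate and the empty vector does not.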